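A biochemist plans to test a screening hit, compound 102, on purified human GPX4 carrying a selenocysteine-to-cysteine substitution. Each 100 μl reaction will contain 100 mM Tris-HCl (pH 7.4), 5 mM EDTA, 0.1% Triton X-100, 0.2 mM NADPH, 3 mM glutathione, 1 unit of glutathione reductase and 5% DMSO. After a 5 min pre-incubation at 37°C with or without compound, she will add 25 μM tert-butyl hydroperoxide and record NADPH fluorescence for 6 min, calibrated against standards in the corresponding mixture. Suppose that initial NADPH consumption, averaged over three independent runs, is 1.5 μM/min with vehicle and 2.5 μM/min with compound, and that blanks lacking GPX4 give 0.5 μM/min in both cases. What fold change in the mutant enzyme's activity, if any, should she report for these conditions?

This is a coupled assay, so NADPH consumption reports all glutathione oxidation, including the direct reaction of glutathione with peroxide. That background matters with the cysteine mutant, which is far slower than the selenoenzyme, and here it accounts for a third of the vehicle rate. It must be subtracted before taking a ratio. Because the blanks are 0.5 μM/min with and without compound, the compound is not measurably oxidising NADPH or glutathione by itself, and calibration in the corresponding mixtures accounts for any effect on fluorescence.

Could the compound instead be speeding up the coupling enzyme? That would require glutathione reductase to be rate-limiting. One unit in 100 μl has a nominal capacity of about 10,000 μM/min, thousands of times the observed rates, so even at low concentrations of oxidised glutathione it keeps pace. Making it faster would not change the signal. The figures are also initial rates, so peroxide depletion later in the six minutes does not enter the comparison.

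The GPX4-dependent rate is therefore 1.5 − 0.5 = 1.0 μM/min with vehicle and 2.5 − 0.5 = 2.0 μM/min with compound. The uncorrected ratio of about 1.7 would understate the effect. She should report that compound 102 increases the mutant enzyme's activity about twofold under these conditions.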